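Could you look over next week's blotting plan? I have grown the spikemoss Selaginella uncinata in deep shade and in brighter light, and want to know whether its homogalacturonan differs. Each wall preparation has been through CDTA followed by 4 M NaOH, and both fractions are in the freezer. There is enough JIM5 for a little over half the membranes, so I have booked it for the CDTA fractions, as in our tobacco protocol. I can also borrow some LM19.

Reserving JIM5 for CDTA is the customary saving, but in a spikemoss it risks missing most of your signal. These plants give up homogalacturonan chiefly at the NaOH step, so you could end up comparing two nearly blank sets of spots.

Spend your JIM5 on the NaOH fractions from both light treatments. Although 4 M NaOH strips methyl esters, the antibody can still bind what it extracts. Borrow the LM19 and run it in parallel, because JIM5 performance after alkali differs among laboratories and LM19 recognizes the unesterified polymer.

Use the remainder on representative CDTA fractions from each treatment, since few spikemoss species have been examined. With unsaturated spots matched for starting wall mass, work out NaOH signal / (CDTA signal + NaOH signal). Leave out the other CDTA membranes only if that value stays close to one.

If both fractions look weak, analyze sugars in the original walls, the extracts and the pellet before concluding that pectin is scarce. Do not interpret the NaOH results as evidence that light changed esterification.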